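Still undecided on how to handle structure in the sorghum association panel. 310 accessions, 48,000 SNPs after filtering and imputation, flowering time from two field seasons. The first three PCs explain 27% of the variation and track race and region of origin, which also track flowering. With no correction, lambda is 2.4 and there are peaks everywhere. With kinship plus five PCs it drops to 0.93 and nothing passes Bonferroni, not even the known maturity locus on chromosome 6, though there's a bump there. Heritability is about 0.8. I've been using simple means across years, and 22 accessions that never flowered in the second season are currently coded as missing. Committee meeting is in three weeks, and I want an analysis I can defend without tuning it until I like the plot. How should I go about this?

I'd fix the phenotype first, then use a kinship mixed model with leave-one-chromosome-out (LOCO) testing as the primary analysis. A lambda of 0.93 is only mildly conservative, but kinship plus five PCs can absorb real signal when flowering tracks ancestry. Write down the plan and send it to your advisor before rerunning, disclosing the two models already tried.

1. Recover the 22 nonflowering accessions. If they were healthy, they are censored late observations, probably photoperiod sensitive and among your most informative. Assign them the last scoring date as a lower bound, and check sensitivity with a censored model and by excluding them.
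2. Replace simple means with adjusted accession means (BLUEs) from a model including year and block. At present, those 22 carry only the first year's effect. Analyze each season separately as a check.
3. Build LOCO kinship from LD-pruned SNPs, so chromosome 6 isn't used to correct its own signal. GCTA or GEMMA can run this. Choose zero to three PCs by BIC under the null model, using maximum likelihood, before viewing any scans. LOCO can leave lambda above one for a polygenic trait, so don't tune toward one.
4. Fix the threshold beforehand. Bonferroni is about 1 in a million here and is conservative with linked SNPs, so use the effective number of tests, with 5% FDR as a labeled secondary list.
5. List known maturity loci in advance and report them separately, without using them to choose the model. Check marker coverage and allele frequency under your bump. If it is Ma1, multiple loss-of-function alleles can split the signal, making a regional or haplotype test more suitable.

Show the committee the primary Manhattan and QQ plots, plus a table of leading effects across zero, three and five PCs and the phenotype codings. If nothing passes, that is defensible too: high heritability doesn't guarantee that 310 accessions can separate individual loci from ancestry. The next step would be biparental or NAM families.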